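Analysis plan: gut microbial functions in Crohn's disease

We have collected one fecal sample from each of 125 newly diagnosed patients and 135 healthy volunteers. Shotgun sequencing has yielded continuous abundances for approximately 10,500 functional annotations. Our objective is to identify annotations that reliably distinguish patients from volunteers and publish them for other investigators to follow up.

**Ranking.** For each of ten train/test partitions, we will average normalized Gini importance across 20 random forests, each with a distinct seed and validation holdout. We prefer this to SHAP because our primary list requires unanimity, and less stable rankings can leave it empty with no warning from accuracy.

**Selection.** Annotations above the knee of the descending importance curve will advance to refitting, for a maximum of five rounds. Each round's report will give median AUC and the annotations retained in all, at least eight, and any partitions.

**Choice of round.** The highest median AUC will determine a provisional choice. Should its list be very short, we will review preceding rounds, since readily separable groups allow informative annotations to disappear at no cost in performance.

**Checks.** Evidence favoring Gini is inconsistent across laboratories, so we will compare its selection frequencies with SHAP's on matching partitions. We will also require a consensus that stabilizes as partitions accumulate and good test AUC, close to the unpruned model's. Findings will remain provisional until independently replicated.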